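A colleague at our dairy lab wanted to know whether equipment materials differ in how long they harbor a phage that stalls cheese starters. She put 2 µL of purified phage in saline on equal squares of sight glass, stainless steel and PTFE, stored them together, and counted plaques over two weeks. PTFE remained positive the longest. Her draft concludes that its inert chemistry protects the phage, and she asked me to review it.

Most people would begin as she did, with the same drop on every square. However, saline stands in a bead on PTFE and flattens on clean glass, so her PTFE probably carried several times more phage per wetted square millimeter. Since denser deposits outlast sparse ones, her ranking could arise without any protective chemistry. It can stand as a description of saline splashes if she reports the densities, but her explanation needs another run.

She should first photograph 2 µL drops next to a ruler on each cleaned material. Density is concentration times volume divided by that footprint, and the size of the square is irrelevant.

The essential change is to give all three materials one density, several logs above detection. Covering the same marked area with the same dose and volume is best, provided the liquid neither shrinks back nor runs out. On PTFE it will probably shrink back, so she can instead prepare each suspension at target density × footprint / drop volume. A footprint one quarter as large needs one quarter the concentration. Doses and drying times will then differ and belong in her report. Each material also needs a series at tenfold lower density.

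Under constant temperature and humidity, she should sample from deposition until counts drop below detection. She should fit log titer against log time without the zero point, let the fit bend, and give confidence intervals for when it reaches a shared detection limit.

If log survival time against log density forms one curve, density is the likely explanation. If PTFE lies higher at equal density, another material effect is plausible, although drying speed may contribute.

Applying this beyond glass is an extrapolation, so she should check on steel that two doses on proportionate areas last about equally long. None of this establishes what happens under milk residue.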